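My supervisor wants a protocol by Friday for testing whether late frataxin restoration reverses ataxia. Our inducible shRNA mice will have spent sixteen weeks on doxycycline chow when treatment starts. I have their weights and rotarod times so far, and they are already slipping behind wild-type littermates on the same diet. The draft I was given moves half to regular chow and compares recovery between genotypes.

What catches my eye is that we induce a mitochondrial deficiency with a drug that inhibits mitochondrial translation. The littermates may shrug off a dose that hurts frataxin-poor mice. Regular chow could then produce a genotype × withdrawal interaction with hardly any frataxin returning.

I need to restore frataxin without touching the diet. I'll package a recoded, shRNA-resistant cDNA in an AAV that reaches the affected neurons and pilot for near-normal expression, watching the heart, where overshoot can be lethal. Then I'll randomize performance-matched mice to that or empty vector, all still on doxycycline. Alongside go withdrawal, medicated wild types, uninduced transgenics and healthy vector recipients.

I'll follow weight and rotarod for twelve weeks, sampling nervous tissue, heart and muscle for frataxin at baseline, early and finally, plus a synaptic marker and neuron counts.

A vector benefit would implicate frataxin. Recovery solely off drug would suggest drug relief, once I've checked delivery, toxicity and neuron loss. The evidence is sparse and mixed, so I'll also test doxycycline in a genetically deficient line.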